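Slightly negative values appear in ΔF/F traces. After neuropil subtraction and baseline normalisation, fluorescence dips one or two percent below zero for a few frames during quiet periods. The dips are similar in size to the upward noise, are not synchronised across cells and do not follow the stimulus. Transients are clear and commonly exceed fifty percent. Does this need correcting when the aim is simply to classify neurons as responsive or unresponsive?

No, this needs no correction. Your baseline is an estimate of resting fluorescence, so noise will naturally fall on both sides of it. Small, symmetric dips that are unrelated across cells and independent of the stimulus are what healthy traces look like, and they are tiny beside your transients.

Leave the negative values in, because clipping them to zero biases mean responses upwards and makes the noise look smaller than it is.

For the classification, I would do the following:

- For each trial, compare mean ΔF/F in a fixed response window with the preceding baseline. One to two seconds for each is a reasonable start, depending on your stimulus and indicator.
- Test those paired values across trials with a signed-rank or permutation test, controlling the false discovery rate across cells at 5%.
- Require a minimum effect as well, such as a mean increase of 5 to 10% ΔF/F, so that tiny but consistent changes do not count.

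If you have several stimuli, test each separately and include those comparisons in the correction, since pooling can hide selective cells. Use the same criteria throughout, and look at the trial averages of a few borderline cells before running the full dataset.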